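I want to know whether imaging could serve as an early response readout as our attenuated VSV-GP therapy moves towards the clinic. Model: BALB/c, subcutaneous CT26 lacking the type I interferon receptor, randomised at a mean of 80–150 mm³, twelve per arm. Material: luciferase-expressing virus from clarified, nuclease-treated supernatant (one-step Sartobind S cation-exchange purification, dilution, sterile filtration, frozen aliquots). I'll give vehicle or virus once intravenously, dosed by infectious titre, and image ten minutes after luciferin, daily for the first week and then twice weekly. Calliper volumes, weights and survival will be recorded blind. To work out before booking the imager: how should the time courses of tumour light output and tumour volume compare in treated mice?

I first need to ask what makes the light. Bioluminescent response monitoring was developed on tumour cells that stably express luciferase, so it relies on every living cell carrying a similar amount of reporter. Here the virus carries it. Light therefore reports living, currently infected cells, and fading could mean either tumour destruction or viral clearance from a surviving tumour. That rules out reading it as tumour burden, although it can still report delivery and replication.

Could too little intravenous virus reach the tumour? Much will be cleared, but cells unable to respond to type I interferon should amplify even modest seeding, and dosing by infectious titre accounts for purification losses. I doubt this will limit the signal. That same permissiveness probably overstates replication in many patients' tumours, however.

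I expect light to rise and peak before volume responds. As rough estimates, it should be visible by day one, peak around days one to three, and fall towards background over one to two weeks as infected cells die and immunity develops. Volume should keep increasing briefly, then stall or shrink from about days three to seven while vehicle tumours grow. Any later regrowth will probably be dark.

I would book the daily first-week sessions and test whether each mouse's peak or integrated tumour signal predicts its later shrinkage. This should give an early marker of viral activity, with callipers still establishing response. Patients would need another readout, such as a PET reporter, because the light penetrates tissue poorly.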